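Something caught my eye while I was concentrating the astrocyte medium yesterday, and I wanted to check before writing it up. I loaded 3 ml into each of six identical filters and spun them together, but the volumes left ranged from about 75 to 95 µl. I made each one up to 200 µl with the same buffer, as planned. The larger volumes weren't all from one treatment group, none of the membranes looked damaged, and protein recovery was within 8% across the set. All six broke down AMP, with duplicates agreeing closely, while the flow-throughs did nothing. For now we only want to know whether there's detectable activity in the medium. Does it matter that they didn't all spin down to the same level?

No, it doesn't matter. A spread of 75 to 95 µl is normal for filters spun together, and making each up to 200 µl gave them all the same 15-fold concentration by volume. Your similar protein recoveries and inactive flow-throughs also indicate that the filters worked properly.

Go ahead and write it up as detectable AMP-degrading activity in the concentrated medium. For the methods, say that 3 ml was concentrated to approximately 75 to 95 µl and adjusted to 200 µl, and give the buffer, filter cutoff and spin conditions.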